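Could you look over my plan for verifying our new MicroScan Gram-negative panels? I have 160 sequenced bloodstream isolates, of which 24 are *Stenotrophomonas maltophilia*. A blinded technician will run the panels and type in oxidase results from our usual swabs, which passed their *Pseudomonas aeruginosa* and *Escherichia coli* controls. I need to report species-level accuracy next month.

Order another manufacturer's oxidase product before you start. Your swabs can pass those controls yet read *S. maltophilia* as positive, and that entry alone can make MicroScan name another non-fermenter. The species is 15% of your collection, so misnaming a fifth would cost three percentage points.

1. Test both products on the controls and ideally ten or more confirmed *S. maltophilia* isolates outside your collection. Use the same overnight blood agar cultures and each product's specified reading time.
2. Prefer the product that reads this species negative while detecting the positive control. Agree now that it settles disagreements, and save a discordant isolate for checking lots.
3. If you keep swabs that give unexpected positives, confirm every positive with the other product, which preserves blinding. Record both readings.
4. For misidentified non-fermenters, recalculate using the second product's reading and unchanged wells before repeating panels. A correct name at 85% probability or higher implicates oxidase.
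5. Report products, lots and accuracy before and after retesting.

Evidence is limited, so measure your own disagreement rate. Retain positives confirmed by both products, since some strains truly are positive.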